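Anyone studying a DNA-copying enzyme would tend to blame the missing loop when a loop deletion destroys activity. Yet published boundaries can include a hinge residue that positions DNA. Restoring just that residue can rescue the enzyme, showing that the loop's importance was inflated.

In yeast's origin recognition complex, a substitution chosen to prevent ATP hydrolysis also impairs DNA binding in demanding buffers. Failures of binding are then counted as evidence for hydrolysis. In each case, the experimenter removes two things and counts one.

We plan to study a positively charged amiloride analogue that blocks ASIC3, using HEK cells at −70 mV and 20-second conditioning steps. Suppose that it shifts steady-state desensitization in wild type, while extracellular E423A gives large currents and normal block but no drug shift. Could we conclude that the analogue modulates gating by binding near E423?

This inference also requires a change to be selective, although functions built from common parts often fail together.

| Change | Credited loss | Competing loss |
|---|---|---|
| Loop deletion | Loop body | Hinge contact |
| Yeast substitution | Hydrolysis | DNA binding |
| E423A | Drug binding | Normal desensitization |

E423A alters desensitization by itself. The result would show that the residue matters to the response, but calling it a binding site could conceal an action in the pore.

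With amiloride itself, the shift nearly disappears at positive voltage, where block weakens, while other gating effects remain. For the analogue, that is only a suspicion. Measure wild-type block, decay and midpoint shift separately at −70 and +50 mV, in matched solutions. Then test the pore mutant G445C, coexpressed with wild type, checking its drug-free curve first. If the pore contributes as proposed, both depolarization and G445C should reduce the shift.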